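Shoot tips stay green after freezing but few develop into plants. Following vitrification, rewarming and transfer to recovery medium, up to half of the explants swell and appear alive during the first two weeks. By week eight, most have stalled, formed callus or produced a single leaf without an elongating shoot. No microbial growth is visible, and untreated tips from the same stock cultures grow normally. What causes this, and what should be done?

Most likely, too little of the apical dome survives. Leaf primordia and basal tissue can stay green, expand or callus after the meristem has died, so score success as elongating shoots at eight weeks.

The usual cause is inadequate dehydration or, conversely, vitrification solution toxicity. To separate them, expose tips to PVS2 on ice for 15, 30, 45 and 60 minutes, with and without freezing, using about 20 per treatment. If only frozen tips fail, protection or cooling is inadequate. Use uniform 1 mm tips, the longest tolerated exposure and droplet vitrification on foil, rewarming directly in 1.2 M sucrose for 20 minutes. If unfrozen tips also stall, shorten exposure or try PVS3, and build tolerance with a day each on 0.3 and 0.5 M sucrose before loading.

Recovery conditions are the next suspect, since injured tips can fail on medium that suits untreated ones. Callus suggests excess auxin or cytokinin, so omit auxin and try 0.2 to 0.5 mg/L BA, adding 0.1 to 0.5 mg/L GA3 for elongation. Transfer to fresh medium after a day and keep tips dark for the first week. Omitting ammonium during the first few days can also help.

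If regrowth remains poor, use apical tips from younger stocks, cold harden temperate species for three weeks, or switch to encapsulation dehydration.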